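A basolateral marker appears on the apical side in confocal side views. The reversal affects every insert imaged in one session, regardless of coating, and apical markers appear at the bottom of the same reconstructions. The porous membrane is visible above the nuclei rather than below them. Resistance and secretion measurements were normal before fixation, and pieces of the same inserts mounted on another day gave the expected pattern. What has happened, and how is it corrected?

The image is upside down, and the cells are polarised normally. The membrane marks the basal side, so finding it above the nuclei, with both sets of markers reversed, means the whole reconstruction is inverted. Most likely, that day's pieces were mounted with the membrane facing the coverslip. Alternatively, the stacks were acquired or displayed in the opposite z direction.

To tell which, put an affected slide back on the microscope and focus from the coverslip into the sample. If you meet the pores before the nuclei, the piece was mounted upside down. If you meet the cells first, check the z direction in the acquisition metadata and viewer.

Either way, reverse the slice order for all channels together, for example with Flip Z in Fiji, keeping the originals and noting the correction. No new cultures are needed. Imaging through the membrane dims and blurs the signal, so for intensity measurements or publication images, remount inverted pieces with the cells facing the coverslip, or use your correctly mounted ones.

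In future, cut an asymmetric notch in each piece to identify the cell side, and include the membrane in every stack as a basal landmark.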